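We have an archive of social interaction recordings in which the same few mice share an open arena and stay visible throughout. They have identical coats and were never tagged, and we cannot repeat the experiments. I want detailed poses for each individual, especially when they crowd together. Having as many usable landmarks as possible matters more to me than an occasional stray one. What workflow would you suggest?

The group never changes, but it lacks visible identity cues. Adding them digitally lets you use single-animal DeepLabCut, which predicts every named point. Relying on multi-animal mode for the final poses leaves holes during crowding that further annotation hardly reduces.

First, run a multi-animal tracker with about six points per mouse, as two alone can fail. Correct its identity swaps, then draw two points per mouse onto the video in individual colors. Getting roughly three quarters of these markers right may be enough.

Next comes the essential step. Create a project with `multianimal=False` and give each color its own full landmark set, such as `pink_nose` and `lime_nose`, linked only within that mouse. Train and predict on the marked videos. Label everyone, include many contacts, and add around 200 frames per round until held-out performance settles.

Gains vary and have not been widely tested. Compare both modes on reserved crowded and uncrowded scenes, dividing correctly placed and identified points by all hand-labeled points. Finally, flag abrupt jumps and unrealistic body lengths.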